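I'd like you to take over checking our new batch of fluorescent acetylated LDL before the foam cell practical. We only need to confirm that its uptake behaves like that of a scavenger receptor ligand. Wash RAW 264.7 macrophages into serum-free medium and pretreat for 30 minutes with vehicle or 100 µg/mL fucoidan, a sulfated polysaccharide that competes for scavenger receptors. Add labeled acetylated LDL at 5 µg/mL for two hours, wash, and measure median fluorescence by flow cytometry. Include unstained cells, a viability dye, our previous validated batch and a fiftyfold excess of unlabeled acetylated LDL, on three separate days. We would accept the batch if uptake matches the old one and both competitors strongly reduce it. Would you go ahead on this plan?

The acceptance rule treats cell fluorescence that competitors can suppress as evidence of scavenger receptor ligand behavior. The question is whether an unsuitable batch could produce that pattern.

The most plausible route would be fluorescence that does not travel with intact acetylated LDL. Free dye could enter membranes, or aggregates could be engulfed, giving bright cells by another pathway. However, dye transfer should not be strongly blocked by fucoidan, even if excess unlabeled lipoprotein soaked up some dye. Substantial aggregation would probably alter total uptake or leave a signal resistant to competition. A faulty batch would have to match the validated one and respond to two chemically different competitors, which is much less likely than its simply being sound.

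Flow cytometry also does not distinguish surface binding from internalization. Yet RAW 264.7 cells are known to internalize acetylated LDL readily, and after two hours at normal culture temperature and a wash, most signal should be intracellular. There is no good reason for a new batch to bind the same receptors equally well and then remain outside, so a quenching step would be unlikely to change the decision.

Fucoidan is not specific for one receptor, but no individual receptor is being claimed, and the fiftyfold excess of unlabeled ligand independently tests saturability. Partial oxidation could shift uptake among scavenger receptors, although that too would fall within the stated claim.

Finally, competitor toxicity could imitate inhibition, but the viability dye would reveal appreciable cell death. Unstained cells establish autofluorescence, serum-free medium removes competing serum lipoproteins, and three separate days guard against one unusual culture. Deterioration of the old batch would most likely appear as a mismatch or weak signal, prompting investigation instead of false acceptance.

None of these alternatives survives as a serious threat to this limited purpose, and confidence in the design is high. The check should go ahead exactly as written, with the batch accepted for the practical if uptake matches the previous batch and both competitors strongly reduce it.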